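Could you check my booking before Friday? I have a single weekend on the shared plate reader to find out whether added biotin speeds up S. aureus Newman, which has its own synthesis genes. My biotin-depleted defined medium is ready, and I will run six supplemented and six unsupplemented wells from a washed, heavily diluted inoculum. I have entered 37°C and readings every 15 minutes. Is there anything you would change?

Change the temperature to 30°C. At its 37°C optimum, S. aureus can grow just as fast on homemade biotin, so your only run could miss a benefit that appears in cooler cultures. Compare zero with 4 nM biotin and keep recording for roughly 40 hours, since doublings will take hours. For each well, divide ln2 by the exponential-phase slope of ln(blank-corrected OD) against time. State the answer as applying to that medium at 30°C. Not every lab sees this pattern, so check it with both temperatures side by side when you can.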